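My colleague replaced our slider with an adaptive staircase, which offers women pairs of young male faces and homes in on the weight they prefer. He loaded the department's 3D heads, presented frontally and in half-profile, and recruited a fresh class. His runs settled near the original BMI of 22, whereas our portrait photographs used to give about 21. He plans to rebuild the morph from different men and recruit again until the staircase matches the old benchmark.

Neither repair is likely to close the gap. New prototype faces or similar new raters usually move the optimum very little. Going from frontal photographs to two-view 3D is the larger change, and the working allowance for it is 1.4 BMI units upward. His benchmark becomes roughly 22.4, so a sound staircase could easily show no preference for slimming.

He should validate the procedure by running it on the original photographs. To measure the display effect, he should then have the same women complete staircases on matched photographs and heads in randomized blocks. The average of their paired endpoint differences is his own offset, and each format should get its own test against 22. This check matters because the allowance comes from one laboratory's adjustment tasks with few faces.

He should also start runs well above and below 22. Convergence from both sides would support a real preference, whereas guessing can leave the average near the starting point.

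Forcing agreement with the photographs would be unjustified, since nobody has shown that they capture real-life preferences better.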